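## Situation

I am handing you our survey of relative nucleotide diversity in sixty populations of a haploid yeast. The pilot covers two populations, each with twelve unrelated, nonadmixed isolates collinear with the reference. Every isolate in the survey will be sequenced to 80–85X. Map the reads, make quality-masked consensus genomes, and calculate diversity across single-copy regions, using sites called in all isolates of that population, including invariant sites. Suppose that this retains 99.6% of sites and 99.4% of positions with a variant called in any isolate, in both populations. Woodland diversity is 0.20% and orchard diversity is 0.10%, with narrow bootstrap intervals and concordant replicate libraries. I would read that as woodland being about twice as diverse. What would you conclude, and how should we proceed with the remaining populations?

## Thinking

A twofold difference with narrow intervals could still be systematic error, so let's see whether anything here could manufacture it. My first suspicion would be the requirement that a site be called in every isolate. Divergent reads map less well, so that filter can preferentially remove polymorphic sites. But you retain 99.4% of variant positions against 99.6% of all sites, in both populations. Even if the lost variants were all at intermediate frequency, they would probably shift diversity by only a percent or two of its value.

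Could there be variants that were never called in anyone, and so escaped that tally? They should sit mostly in the excluded 0.4% of sites. To close the gap, that sliver would need about 25% pairwise diversity in the orchard, with nothing comparable in the woodland. That is implausible for single-copy regions in collinear genomes, so I would drop reference bias.

Sequencing error could inflate the woodland figure, but it would have to supply one extra difference per kilobase. Haploid calls at 80X are far better than that, and the replicate libraries agree. Collapsed paralogs would reproduce across libraries, but the single-copy restriction addresses those, and counting invariant sites gives you the right denominator.

That leaves the sampling. Clones could depress orchard diversity, and mixed ancestry could raise woodland diversity, but the isolates are unrelated and nonadmixed. Twelve is a reasonable number for a genome-wide average of pairwise differences, whose expectation does not depend on sample size.

As for the other fifty-eight populations, they will have the same depth, so coverage should not distort the ranking. They might differ in their distance from the reference, but the retention figures you already produce would show that, and nothing in the pilot calls for a different method.

I am confident in your reading, then. This woodland population is about twice as diverse as this orchard population across single-copy regions. Let's run the remaining populations through the pipeline unchanged.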